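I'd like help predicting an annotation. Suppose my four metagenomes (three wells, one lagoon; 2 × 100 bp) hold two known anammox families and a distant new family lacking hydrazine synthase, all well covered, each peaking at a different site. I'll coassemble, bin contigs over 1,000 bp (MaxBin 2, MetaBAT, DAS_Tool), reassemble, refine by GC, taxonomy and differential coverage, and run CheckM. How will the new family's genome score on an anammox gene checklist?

My first worry is that the new genome could borrow hydrazine synthase genes from its neighbours. Coassembly pools their reads, but 100 bp reads from distant families should rarely share enough exact sequence to join. Binning also sorts by composition, which is noisy near 1,000 bp, and multicopy hzs genes can land on short contigs with inflated coverage. DAS_Tool and CheckM rely on single-copy markers, so neither would notice such a stray, and reassembly could preserve it.

To survive refinement, though, that contig would have to track the new family across all four samples. With good coverage and different peak sites, it should follow its true owner, and extra copies would change the height of its profile without changing the shape. Taxonomic screening adds another barrier, so I think false assignment is unlikely.

I expect an incomplete checklist, with hzsA, hzsB and hzsC absent from an otherwise largely complete genome. Widely shared genes, such as ammonium transporters, hydroxylamine oxidoreductase-like cytochromes or nitrite oxidoreductase relatives, may still score, but they don't establish anammox. I'd annotate it as lacking the canonical pathway, and support that by checking that hzs contigs, including unbinned ones, follow the two known families' coverage.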